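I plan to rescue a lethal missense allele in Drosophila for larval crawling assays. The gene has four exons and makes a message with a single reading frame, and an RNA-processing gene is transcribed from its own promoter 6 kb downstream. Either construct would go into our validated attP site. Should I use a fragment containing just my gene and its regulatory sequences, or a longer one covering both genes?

Best answer: People will warn about position effects, but your validated landing site deals with those.

The real question is whether one lesion could have removed two functions, leaving a one-gene repair incomplete. That requires the functions to share whatever was damaged. It happens with moi^1, a point mutation in a message that encodes both Moi and dTgs1. The second protein falls by about half, so flies given only Moi live but are impaired.

Your message encodes one protein. The neighbour is made from a separate RNA, which doesn't carry your substitution. Use the single-gene fragment, cross it into the mutant, and compare crawling with background-matched wild type as usual.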